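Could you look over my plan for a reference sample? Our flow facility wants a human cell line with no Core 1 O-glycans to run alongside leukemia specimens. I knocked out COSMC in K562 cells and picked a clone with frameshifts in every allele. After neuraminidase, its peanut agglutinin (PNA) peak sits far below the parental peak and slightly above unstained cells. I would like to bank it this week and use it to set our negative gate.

Make a verified C1GALT1 knockout for that gate, because your clone may still produce Core 1. COSMC2, once presumed a pseudogene, appears to act as a weak backup chaperone for the synthase C1GALT1, so frameshifts in COSMC cannot guarantee a negative.

Treat both knockouts with neuraminidase and compare PNA at identical settings. If your whole clone sits above the synthase knockout, the excess is probably Core 1. The backup has only lectin evidence from a few lines, so test it by also deleting COSMC2. Meanwhile, label your clone "Core 1 strongly reduced."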